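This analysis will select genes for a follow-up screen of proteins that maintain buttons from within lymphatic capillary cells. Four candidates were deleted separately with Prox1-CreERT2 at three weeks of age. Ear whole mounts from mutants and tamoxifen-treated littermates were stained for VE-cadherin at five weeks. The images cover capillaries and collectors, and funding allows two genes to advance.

We will score collectors before ranking genes, because severe collector damage can disorganize buttons even in untargeted capillaries within two weeks. Ranking by button disruption alone could advance genes needed only in collectors.

Candidates with damaged collectors will be retested against treated littermates using a capillary-sparing driver, verified by reporter. If button defects persist, a local role will remain unproven, and advancement will require defects after sparse or capillary-restricted deletion with healthy collectors. We will apply no numerical correction, since the indirect effect is known only from images.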